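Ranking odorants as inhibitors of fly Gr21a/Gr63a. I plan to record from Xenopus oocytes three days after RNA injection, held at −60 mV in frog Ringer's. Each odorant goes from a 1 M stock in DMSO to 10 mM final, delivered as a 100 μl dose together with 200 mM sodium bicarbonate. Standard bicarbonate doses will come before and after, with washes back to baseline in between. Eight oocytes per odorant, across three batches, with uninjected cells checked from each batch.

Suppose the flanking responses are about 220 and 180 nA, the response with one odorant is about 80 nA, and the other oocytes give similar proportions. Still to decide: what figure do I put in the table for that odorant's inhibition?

The clamp reports net membrane current, so the question is what the test dose would have given if the odorant did nothing. Your flanking responses fall from 220 to 180 nA, making 200 nA a fair estimate midway between them. Rundown cannot explain 80 nA, and the recovery afterwards argues against lasting damage.

The test dose also contains 1% DMSO, which could evoke a current or alter the bicarbonate response. To explain your result, it would have to remove or oppose about 120 nA. Oocytes generally tolerate brief exposure to 1% DMSO well, and it crosses membranes readily, so its osmotic effect is limited. An effect that large is unlikely. Every odorant also carries the same amount, so a modest solvent effect would shift the values together and preserve their order. Putting 1% DMSO in the standard doses is an easy way to cover it.

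The other contribution is current unrelated to the receptor, either from the concentrated bicarbonate or from the odorant acting on the oocyte. Your uninjected cells will show this if they receive the same mixtures. A constant background of, say, 20 nA would move the answer from 60% to about 67%, whereas mimicking the whole effect would require a large change that should be obvious in those cells. Nothing you describe suggests one.

Put about 60% inhibition in the table, from 100 × (1 − 80/200). Calculate it for each oocyte against the mean of its own flanking responses, then report the mean and spread for the eight. Label it as inhibition of the current evoked by 200 mM bicarbonate, with 10 mM odorant in 1% DMSO, giving these as concentrations in the applied dose. That is a sound figure for ranking the odorants at this concentration.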